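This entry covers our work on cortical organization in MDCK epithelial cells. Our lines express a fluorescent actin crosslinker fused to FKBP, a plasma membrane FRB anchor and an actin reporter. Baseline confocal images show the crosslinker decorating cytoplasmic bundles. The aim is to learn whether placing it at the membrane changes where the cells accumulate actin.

1. Try rapamycin alone, with free FKBP for comparison. Continue if only free FKBP relocates, since actin may be retaining the crosslinker.
2. Apply 1 µM rapamycin plus 500 nM latrunculin A for about 15–20 minutes. Dismantling filaments frees bound protein for capture.
3. Confirm actin nodes and membrane arrival, because this timing comes from a single formin and may need adjusting.
4. Wash three times quickly with warm medium containing 1 µM rapamycin, so actin recovers while the crosslinker stays anchored.
5. Acquire images at once, as filaments return within minutes.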